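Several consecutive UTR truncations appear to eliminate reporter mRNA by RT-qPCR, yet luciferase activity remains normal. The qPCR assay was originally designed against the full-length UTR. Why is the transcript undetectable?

The truncations have almost certainly removed a primer or probe binding site. Normal luciferase activity means the mRNA is there, and nested deletions would all become undetectable once they cut into the amplicon. Align both primers and any probe against each construct, and check that the signal disappears at the first deletion that disrupts a site.

Move the assay into the luciferase coding sequence, with an 80 to 150 bp amplicon and 90 to 110% efficiency, and rerun the whole series, including the full-length construct. Your existing cDNA should do, unless it was made with a UTR-specific primer. Normalize to the cotransfected control reporter's mRNA if you have one. These primers will also amplify plasmid, so use DNase-treated RNA and check that no-RT controls come up at least five cycles later, ideally ten.

If the binding sites are intact, the deletions may have activated cryptic splicing or an earlier polyadenylation site that removes the amplicon while preserving the coding sequence. The new assay will still detect those transcripts, and RT-PCR across the UTR or RACE, followed by sequencing, will show what changed.

Hold off on interpreting the truncations until you have the new numbers, since unchanged luciferase activity can conceal opposing changes in mRNA abundance and translation.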